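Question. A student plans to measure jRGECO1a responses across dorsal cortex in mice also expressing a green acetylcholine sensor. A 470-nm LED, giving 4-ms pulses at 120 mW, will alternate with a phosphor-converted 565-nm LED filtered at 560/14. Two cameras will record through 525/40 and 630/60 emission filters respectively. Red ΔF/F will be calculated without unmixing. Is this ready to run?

Model answer. Blue light can photoswitch jRGECO1a, but pulses this brief and weak, spread across the cortex, make that unlikely.

With two emitters in one specimen, either might be mistaken for the other, provided that it is both excited and detected. This 565-nm LED has a peak near 425 nm that can leak through its filter and excite the green sensor. Behind a multiband emission filter, the resulting light dilutes red ΔF/F, and a 450-nm excitation longpass is needed.

Here, however, the red camera accepts only about 600–660 nm. Green emission is rejected however it was excited, so no extra longpass is required. The student can run the plan and calculate red ΔF/F as intended.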